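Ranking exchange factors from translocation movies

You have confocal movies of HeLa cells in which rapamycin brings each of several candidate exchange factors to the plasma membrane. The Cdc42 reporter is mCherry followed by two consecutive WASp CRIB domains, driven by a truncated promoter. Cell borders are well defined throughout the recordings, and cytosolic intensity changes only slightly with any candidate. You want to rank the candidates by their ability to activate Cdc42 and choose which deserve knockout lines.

A translocation movie reports activation through the probe that changes location, so the result depends on where the probe starts. Back-to-back WASp CRIB domains sit at the plasma membrane before stimulation, even when weakly expressed. That probably compresses the response and could make a good activator look inactive. Normalizing to the first frame cannot restore lost range, so repair the reporter before choosing knockouts.

First, change the arrangement of the domains. Make dimericTomato carrying one CRIB, a CRIB–fluorescent protein–CRIB sandwich, and a plain single-domain reference. The dimer and sandwich keep the benefit of two binding sites while partly avoiding the resting border.

Second, compare each with free fluorescent protein before adding rapamycin, and reject those that strongly outline the cell. Include your old reporter, since the evidence against direct repeats is qualitative and comes from one construct. Enhanced lipid binding is a possible but untested cause.

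Third, use rapamycin recruitment of the ITSN1 catalytic region as a positive control, filming for about five minutes. Keep reporter levels low so that unbound molecules do not swamp the change.

Fourth, compute percent cytosolic loss from background-corrected values as 100 × (1 − after/before). Around 30% is reasonable for the dimer, against 20% for the sandwich and 15% for the reference. Require a rising membrane-to-cytosol ratio too, and exclude shape changes with a membrane marker.

Fifth, test specificity, because your candidates may activate several GTPases. Recruit known Rac and Rho activators, then look for binding to constitutively active GTPases held in the nucleus, or on mitochondria for reporters excluded from it. The dimer responds only to Cdc42 in the first test but can bind overexpressed active Rac1. Use an N-WASP CRIB sandwich if that distinction is critical. Either may also detect Cdc42's nearest relatives.

Finally, record the candidates again and rank their cytosolic loss at comparable expression and recruitment. Revalidate the baseline and response after any change of linker, tag or cell type.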